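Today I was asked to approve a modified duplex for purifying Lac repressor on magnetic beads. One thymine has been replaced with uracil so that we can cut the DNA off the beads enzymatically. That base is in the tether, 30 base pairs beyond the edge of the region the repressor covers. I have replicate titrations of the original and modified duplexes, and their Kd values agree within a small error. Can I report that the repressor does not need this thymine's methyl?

A Kd reflects the whole complex, so a protein that loses a methyl contact may rearrange and recover the energy elsewhere. For a thymine within the binding site, I would therefore compare cytosine with 5-methylcytosine and footprint the free and bound duplexes before accepting a negative result.

This thymine, however, sits three helical turns beyond the protein, where there is no contact to lose or compensate for. The ordinary comparison is enough. Since RT ln[Kd(U)/Kd(T)] is zero within error, I will report that the methyl is dispensable and approve the duplex.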